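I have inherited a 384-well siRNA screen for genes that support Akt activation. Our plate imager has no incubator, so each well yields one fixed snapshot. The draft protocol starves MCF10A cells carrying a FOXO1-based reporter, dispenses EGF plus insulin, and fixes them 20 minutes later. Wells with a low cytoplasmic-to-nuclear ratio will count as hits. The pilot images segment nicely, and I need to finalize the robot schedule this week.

The fixation time matters most, because I cannot choose another frame afterward. At 20 minutes, some export of this reporter is independent of Akt. A knockdown that silenced Akt could still look responsive, and I would miss it. Subtracting unstimulated wells would not help, since the stimulus itself causes the extra export. In these cells, specificity takes about an hour.

I will first fix a series of plates at 0, 20, 40, 60, 90, 120 and 180 minutes. Each will hold unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib, using the lowest fully effective doses.

For each treatment, ΔR will be the population median ratio minus its time-zero value. I will calculate f = ΔR_inhibitor / ΔR_vehicle at each later time. I expect both drugs to allow an early rise and then hold the ratio down.

I will schedule fixation where f stays near zero for both, provisionally at 120 minutes. If we need the 20-minute response specifically, I will stain for phosphorylated Akt or PRAS40.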